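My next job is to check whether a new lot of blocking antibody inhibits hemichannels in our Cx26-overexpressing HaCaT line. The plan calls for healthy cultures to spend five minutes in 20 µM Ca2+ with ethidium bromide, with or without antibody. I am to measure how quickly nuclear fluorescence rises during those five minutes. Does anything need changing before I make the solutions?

Seeing 20 µM next to this cell line makes me think of Ca2+ add-back imaging. In that assay, starting so low wipes out the broad wave that follows the first spike. The integrated signal shrinks and inhibition gets hard to see, which is why I would start such an experiment at 60 µM.

Here, though, I'm measuring dye entry during a short stay in low Ca2+. Ethidium passes through the open channels and fluoresces when it binds nucleic acids. There is no add-back in the measurement, and no delayed Ca2+ wave contributes to it. Lowering Ca2+ simply opens the channels, as I want it to, so I have no reason to compare starting levels.

I'll use the ordinary controls, with matched cultures in normal Ca2+, in low Ca2+ alone and in low Ca2+ with a validated blocker. I'll keep the dye concentration, timing and camera settings constant, and compare uptake slopes to see whether the new lot slows entry. I'm making the buffer at 20 µM, as planned.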